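Whenever we assume that a method reaches every cell, the cells it skips can mislead us.

Take tracing in the young mouse cortex. A small injection labels neurons that send axons to lower brain regions, yet passes over the oldest ones. Call everything unlabelled a different class, and you can get the birth order backwards.

Or take fibroblasts in a newly injured heart. Most activated cells don't yet show their fluorescent activation reporter, probably because it is slow to appear. They get sorted as negatives, blurring the comparison. In each case, nobody should assume full coverage.

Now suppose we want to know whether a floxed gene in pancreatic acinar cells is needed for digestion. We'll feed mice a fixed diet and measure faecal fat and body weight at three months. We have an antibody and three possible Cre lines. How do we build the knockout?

Cre is our tracer, and undeleted acini are our skipped cells. But these also secrete enzymes, so they might preserve digestion and make the gene look irrelevant. Better labelling wouldn't cure that.

We can only suspect this in pancreas. Next door in the intestine, Lsd1 deletion with the constitutive Robine Villin-Cre can spare 10-40% of the epithelium and leave mice healthy, probably by compensation. Complete deletion with JAX 021504 causes poor growth and diarrhea. Labs report mixed results, so check.

Stain several pilot knockouts from each line, count protein-positive acinar cells throughout the pancreas, and expand only a line with almost none.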